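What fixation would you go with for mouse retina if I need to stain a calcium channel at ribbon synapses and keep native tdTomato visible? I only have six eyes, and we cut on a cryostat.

I'd fix opened eyecups in 4% methanol-free PFA for 15 minutes at room temperature. Ribbon calcium channels such as Cav1.4 lose staining quickly with longer fixation, while tdTomato survives this well. Avoid methanol or unfixed sections, where you risk quenching or losing the reporter.

1. Start with two eyes, removing the cornea and lens. Fix one as above and the other in 2% PFA for 10 minutes. If all six must be collected together, split them between these conditions.
2. Wash in PBS, then cryoprotect through 10, 20 and 30% sucrose, the last overnight at 4°C.
3. Freeze both conditions in one OCT block and cut at 14 µm onto charged slides. Each eye gives dozens of sections for titration.
4. Block in 5% serum with 0.3% Triton and apply primary overnight at 4°C. Co-stain for CtBP2, using green and far-red secondaries.

Look for small arcs of channel staining against the ribbons in the outer plexiform layer, and use the better fix for the remaining eyes. If the channel only works where tdTomato is faint, keep the lighter fix and recover the reporter with anti-RFP. Save heat retrieval for last, as it destroys native fluorescence.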